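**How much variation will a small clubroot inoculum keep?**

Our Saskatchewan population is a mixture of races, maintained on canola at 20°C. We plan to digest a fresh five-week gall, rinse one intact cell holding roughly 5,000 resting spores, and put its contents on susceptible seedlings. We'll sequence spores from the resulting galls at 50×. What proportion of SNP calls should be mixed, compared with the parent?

**Best answer**

Your sample is large, but it all comes out of one compartment. Offspring that multiply inside an enclosed space can be only as varied as the founders that got in, so counting them says little about diversity.

Here the compartment is the root cell. One genotype probably dominates it, and infecting seedlings may narrow things further. If you treat the new galls as a miniature of your population, you'll miss races that it contains.

An isolate raised from one intact, washed cell is usually nearly pure. Expect about 1% mixed calls or less, even when most of the parent's calls are mixed. It also establishes in roughly four pots out of five or better, whereas single spores usually fail.

The occasional isolate stays mixed, so sequence the parent too, and filter both identically, with depth of at least 10 and minor-allele frequency of at least 5%. Divide mixed SNPs by all called SNPs. At about 1% or less, the isolate is fit for resistance testing. Otherwise, pick another cell.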